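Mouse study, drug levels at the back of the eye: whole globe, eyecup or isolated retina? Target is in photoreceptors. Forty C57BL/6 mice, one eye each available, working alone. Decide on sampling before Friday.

I'll take isolated retina and freeze the remaining RPE-choroid-sclera separately. C57BL/6 eyes are heavily pigmented, so an eyecup could mostly report melanin-bound drug, while a whole globe adds iris, lens and any surface residue. Retina is the closest practical measure of photoreceptor exposure.

At five to ten minutes each, forty eyes means up to seven hours of dissection. I'll split them into four sessions of ten, balance groups across sessions and stagger dosing by about 15 minutes per mouse to keep sampling times accurate.

Each eye gets dissected fresh, since freezing ruins the separation. I'll rinse it, cut just behind the limbus, remove the lens, snip at the optic nerve head and ease the retina out, noting any pigment flecks. A retina is only about 3 mg, so it goes straight into a preweighed bead tube for weighing and freezing, then homogenizing in about 100 µL. I'll collect plasma too.

Before Friday, I need to practice on six to ten spare eyes and confirm that the assay can cope with that roughly 30-fold dilution. If sensitivity falls short, I'll concentrate the extract before considering pooling, which costs replicates.

If pigment keeps sticking, I'll try briefly fixing whole eyes in 10% neutral buffered formalin to help the layers part. Rat eyes take 90 minutes at room temperature, but for mice I'd need to work out the timing and check drug recovery in fixed versus fresh eyecups from spare dosed animals.

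If I can't get clean retinas, the fallback is eyecup, reported as total posterior tissue and most useful if melanin binding is low. Whole globe only suits asking whether drug reaches the eye at all.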